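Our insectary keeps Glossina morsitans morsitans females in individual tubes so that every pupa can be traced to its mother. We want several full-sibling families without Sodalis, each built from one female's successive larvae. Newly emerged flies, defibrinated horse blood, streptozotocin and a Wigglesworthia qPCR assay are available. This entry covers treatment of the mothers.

1. Include 0.5 µg/ml streptozotocin in every meal from emergence, because this preserves breeding while yielding Sodalis-free young. At 2.5–20 µg/ml, ovaries atrophy, limiting each family to one larva at most.
2. Log each tube's larvae through at least two cycles beside untreated mothers. Neither a first larva nor normal Wigglesworthia density proves lasting fertility, since overdosed females can show both.
3. Save every pupa and screen the progeny, because clearance is judged in that generation.

These doses come from one colony, so pilot them if the species or blood changes.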